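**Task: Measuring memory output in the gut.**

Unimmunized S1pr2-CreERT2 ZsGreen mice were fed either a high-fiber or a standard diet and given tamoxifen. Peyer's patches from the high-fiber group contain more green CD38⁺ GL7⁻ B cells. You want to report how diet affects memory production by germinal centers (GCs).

Counting every green memory cell would overstate GC production, because the driver also marks activated cells that bypass GCs. Postponing tamoxifen will not exclude them, isotype gates lose real GC progeny, and bait can enrich contaminants. Add Vav-tTA and tetO-H2B-mCherry, start doxycycline three days before tamoxifen, and count green memory cells whose mCherry has diluted to GC levels as predominantly GC-derived. Contamination can approach half after protein immunization, but gut proportions may differ and laboratories report mixed results. Confirm that your dim cells are more mutated than your bright cells.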